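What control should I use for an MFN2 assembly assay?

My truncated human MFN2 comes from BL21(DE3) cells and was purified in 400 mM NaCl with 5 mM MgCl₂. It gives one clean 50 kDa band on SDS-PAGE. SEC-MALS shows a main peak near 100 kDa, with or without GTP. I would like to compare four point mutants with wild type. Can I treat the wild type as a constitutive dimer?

No, your dimer probably formed with nucleotide from the bacteria. MFN2 dimers outlast GTP hydrolysis, and ordinary buffers preserve them, leaving little monomer to respond in your assay.

Remake all five proteins with much more salt and no early magnesium. Magnesium generally stabilizes bound nucleotide, while salt may loosen the dimer interface.

1. Use 1 M NaCl for lysis, Ni-NTA washing and elution, in cold HEPES at pH 7.5 with 2.5 mM β-mercaptoethanol.
2. Dialyze overnight at 800 mM NaCl, still without magnesium, and remove any cleavable tag.
3. Introduce 5 mM MgCl₂ and 150 mM KCl only at gel filtration, in 20 mM HEPES with 1 mM DTT.

Your proper control is untreated protein that runs at about 50 kDa and releases no GDP or GTP when denatured and analyzed by ion-pair HPLC. Mass alone cannot establish emptiness.

Then give 50 µM protein two hours at room temperature with 500 µM ligand. Wild type should dimerize with GTP or GDP·BeF₃⁻ and remain monomeric with GDP, GTPγS or GMPPNP.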